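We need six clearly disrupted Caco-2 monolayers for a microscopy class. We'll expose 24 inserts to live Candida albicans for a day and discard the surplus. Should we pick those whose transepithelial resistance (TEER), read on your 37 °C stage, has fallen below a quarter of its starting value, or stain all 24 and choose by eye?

Temperature drift is the usual worry with TEER, but the heated stage covers that. Your readings will also include the yeast, and anything added can contribute a signal apart from its action on the tissue. Live yeast push TEER upward for about six hours, possibly by collecting on the surface, which can hide opening junctions.

That misleads people who take a high reading to mean a sound barrier. You will act only on very low, late readings. Any lingering contribution from the yeast might make you discard a damaged insert, but could not make a healthy one qualify.

Choose by TEER and spare the antibodies. Take baselines, read again the next day, subtract the blank filter as usual, and fix the six lowest that meet your cutoff.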